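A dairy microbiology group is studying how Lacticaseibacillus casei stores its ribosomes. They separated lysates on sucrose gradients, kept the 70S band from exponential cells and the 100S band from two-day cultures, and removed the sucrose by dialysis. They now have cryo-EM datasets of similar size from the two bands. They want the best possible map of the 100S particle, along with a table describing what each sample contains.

A hasty table would list the 70S sample as entirely monomeric, and the accompanying map could omit a large supply of usable dimers. Following a ribosome through the preparation shows why.

This organism's hibernation promoting factor (HPF) is the long type, a stable dimer with two ribosome-binding domains. A ribosome can thus be vacant, carry an HPF dimer alone, or share one with a partner. The first two states both sediment at 70S. Collecting that band puts the two ingredients of a 100S particle in the same tube, where they can presumably combine. Yield should be greatest at intermediate HPF levels, since too little provides few links and too much leaves few vacant partners.

It follows that both datasets must be searched for dimers. It also follows that a dimer-free control requires removing the link genetically, by deleting HPF or its C-terminal dimerization domain.

The table must then come from observation. Hand-label D dimers and M monomers in a portion of each dataset. Each dimer holds two ribosomes, giving a paired fraction of 2D/(2D+M). Because pairing can change during handling, this figure characterizes the grid alone.

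The particle's shape dictates the processing. Two bodies with a narrow connection have little central mass, so automatic picks can be displaced and monomers can escape 2D and 3D rejection. Compare the picks with your labels, and work manually if they fail. A specific link implies a repeatable 30S–30S interface, so demand one while allowing a broad range of rotation. Equivalent dimers should sort alike, so classify both sources together, retain their labels, and pool them if they mix. Finally, rotation smears the average, so refine one ribosome or subunit inside a soft mask.

This model is inferred from a single species and procedure. Test it by checking the dialyzed 70S for HPF by immunoblot and recentrifuging it, where an emerging 100S band would demonstrate dimers before freezing.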